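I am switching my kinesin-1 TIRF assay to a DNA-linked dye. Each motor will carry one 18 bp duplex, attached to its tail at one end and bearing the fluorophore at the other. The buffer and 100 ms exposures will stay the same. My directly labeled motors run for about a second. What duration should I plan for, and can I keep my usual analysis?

The usual first move is to note that drag is negligible and predict unchanged runs, and here that is right. Free cargo can lengthen apparent runs when it is much larger than the motor, as kilobase DNA is, because slower diffusion gives detached motors longer to rebind unseen. Your 18 bp duplex is only about 6 nm long, smaller than kinesin itself, and will barely change its diffusion. Plan for about one second, keep your acquisition settings, and fit the durations with your normal minimum cutoff. No cargo correction is needed.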